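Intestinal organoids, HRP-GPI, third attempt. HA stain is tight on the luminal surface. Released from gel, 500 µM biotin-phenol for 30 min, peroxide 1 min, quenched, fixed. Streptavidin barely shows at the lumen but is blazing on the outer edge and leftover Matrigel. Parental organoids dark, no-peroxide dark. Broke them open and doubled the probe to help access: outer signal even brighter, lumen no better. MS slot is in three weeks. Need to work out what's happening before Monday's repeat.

My best bet is too much probe. At 500 µM for a minute, HRP's radicals can travel micrometres, probably after saturating nearby targets, and label matrix so heavily that local signal looks faint. That fits more probe brightening only the outside. Dark controls don't exclude it, since distant labelling also needs enzyme and peroxide. Titration will test whether this holds in your organoids.

Before Monday, reimage your slides at higher laser power for faint luminal signal, then check the alternatives:

1. Look for shed HRP-GPI trapped in the Matrigel. Add TMB or Amplex Red with peroxide to conditioned medium and cell-free gel from HRP cultures, with parental equivalents. Activity supports shedding, even if HA staining misses it. Remove gel with cold Cell Recovery Solution for 30 to 60 minutes, then open the organoids and wash three or four times after opening, until the wash has little activity.
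2. Test access, which may be a second problem. Tight junctions restrict entry, and fragments can reseal. Add a small fluorescent dextran to opened organoids. If the lumens stay dark, make smaller fragments and label promptly. Also confirm that your streptavidin stain gets the same permeabilisation as HA.
3. Check that the luminal HRP is active, since HA only shows protein. Try fluorescent tyramide on washed, open fragments. If exposed apical surfaces stay dark, try a few micromolar hemin overnight, with a parental control.

On Monday, try 500, 50, 20 and 10 µM probe with your usual timings, plus a 15-second reaction at 500 µM. A tenfold dilution may not be enough. At 500 and 20 µM, compare your current preparation with gel-cleared intact organoids and gel-cleared, opened, washed ones. Use fresh probe solution just before peroxide so that newly shed enzyme is removed, and shorten incubation to about five minutes if fragments reseal. Quench with ascorbate, Trolox and azide. Compare background-subtracted luminal to outer intensity ratios, and proceed when streptavidin reliably follows HA and the outer edge is quiet. Retitrate by imaging at MS scale or if you change format, since the optimum can shift.

Start a fallback now. Transwell monolayers give you a washable apical surface in roughly a week and would be my choice for the MS deadline if titration fails. Apical-out suspension organoids take about three days if you need 3D. A transmembrane anchor may reduce shedding, but a new line is unlikely to be ready in time.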